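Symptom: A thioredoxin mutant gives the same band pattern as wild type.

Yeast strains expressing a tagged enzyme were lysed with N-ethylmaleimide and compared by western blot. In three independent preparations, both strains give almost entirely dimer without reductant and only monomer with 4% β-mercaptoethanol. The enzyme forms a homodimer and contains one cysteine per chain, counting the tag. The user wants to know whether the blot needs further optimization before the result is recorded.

Assessment: Matching lanes can mislead when a protein has many cysteines, because lightly and heavily crosslinked subunits all remain oligomeric. Such samples need comparing at graded reductant doses. With one cysteine per chain, however, each dimer has exactly one disulfide, leaving no extra crosslinks to uncover.

Action: Keep the standard protocol. Measure dimer/(monomer + dimer) in the non-reduced lanes and compare the strains across preparations. If the values agree, record that the enzyme is almost fully disulfide-linked in both, with no detectable difference under these conditions.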